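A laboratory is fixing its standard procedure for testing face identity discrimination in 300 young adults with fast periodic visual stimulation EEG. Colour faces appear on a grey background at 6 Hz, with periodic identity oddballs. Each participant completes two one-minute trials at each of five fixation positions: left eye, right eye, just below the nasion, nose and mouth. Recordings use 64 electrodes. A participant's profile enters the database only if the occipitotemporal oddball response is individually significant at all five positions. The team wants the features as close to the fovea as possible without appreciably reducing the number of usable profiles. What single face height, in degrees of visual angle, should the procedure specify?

Two quantities move together as the face shrinks: the eccentricity of its features and the strength of the signal. The eyes and mouth are separated by roughly a third of face height. With fixation on the mouth, the eyes therefore lie about 4° away in a 12° face, 2.2° away in a 6.5° face, 1.7° away in a 5° face and 1° away in a 3° face. Geometry alone favours the smallest.

Shrinking, however, also stimulates less cortex and moves identity information to higher retinal spatial frequencies. A 3° face is recognisable at leisure, but here each image lasts about 167 milliseconds and is masked by its successor. The fixation marker also covers proportionally more of a small face. The oddball response should be fairly tolerant of size among larger faces and weaken as height falls to a few degrees.

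The inclusion rule magnifies any weakening. If the five tests were independent, a fall in detection from 98% to 93% per position would reduce complete profiles from 90% to 70%, about 60 people. Correlation within participants softens that loss, but the weakest position, plausibly the mouth or one eye, still decides admission on only two minutes of data.

The remaining elements do not shift the choice. Colour and the grey background are common to all positions, the general 6 Hz response is excluded from the oddball harmonics, and 64 electrodes cover occipitotemporal cortex adequately. Reducing height from 12° to 6.5° thus gains nearly 2° of proximity at probably little cost, whereas continuing to 5° gains only another half degree and risks losing marginal participants.

The procedure should specify a face height of 6.5°. Confidence is fairly high that this retains nearly as many profiles as larger faces, and moderate that it is close to the smallest size that does so.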